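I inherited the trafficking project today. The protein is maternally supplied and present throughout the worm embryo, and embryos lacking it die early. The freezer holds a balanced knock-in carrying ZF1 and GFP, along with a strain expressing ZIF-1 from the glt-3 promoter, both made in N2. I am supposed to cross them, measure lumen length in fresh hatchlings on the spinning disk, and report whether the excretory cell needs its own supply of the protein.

A hatchling's canal records what happened in the embryo, so my driver has to be specific then. Reporters for glt-3, like those for pgp-12, also appear in other embryonic tissues. Just as rescue from those tissues could look autonomous, depletion in them could shorten the canal and mislead me. That expression has only been described qualitatively, so I need to see what our fragment does.

First, I will treat the whole period from the cell's birth to hatching as relevant. I will image whole embryos across it, using a reporter with our exact fragment at similar copy number. Everything else depends on this check.

Second, if other cells light up, I will drive ZIF-1 with the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from threefold onward. I will check onset against my reporter and single-cell RNA data. Because it starts hours after the cell is born, leftover lumen would not show that initiation can proceed without the protein.

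Third, I need to change the background. N2 makes its own ZIF-1, which degrades ZF1-tagged proteins in early somatic cells without any driver. Our protein is needed early, which might explain the balancer. I will compare hatching with and without the degron and move both strains into the viable zif-1(gk117) background.

Fourth, I will confirm that tag-only, no-driver animals hatch with normal canals, and that driver-only canals are normal too. In depleted animals, GFP should vanish from the excretory cell and remain next door. I will also put the tagged allele over a null, since a stronger defect would suggest incomplete depletion.

Then I can measure lumens. If they are short with a validated driver and clean controls, I can report a cell-autonomous requirement.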